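A separation reports where material ends up, so two substances that end up together are easily given one name.

For example, the chromatographic peak assigned to the metabolite 5PP-IP4 shrinks, but persists, in cells lacking the kinases that make it. An unknown compound probably shares its position. Counting the whole peak thus exaggerates the expected substance, a risk in any separation.

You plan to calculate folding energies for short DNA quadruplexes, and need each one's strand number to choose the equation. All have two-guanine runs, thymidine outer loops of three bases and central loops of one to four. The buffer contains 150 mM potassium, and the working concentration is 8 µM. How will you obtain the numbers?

A native gel would again name things by location, which shape and mass jointly determine.

| Part | Column | Cold 20% gel |
|---|---|---|
| Location | Matching peak | Just behind unfolded DNA |
| Assumed occupant | 5PP-IP4 | Multimer |
| Other occupant | Unidentified | Monomeric anticlockwise chair |
| Error | Too much metabolite | Too many strands, wrong equation |

Loop topology by itself can make a two-tetrad monomer slower than its unfolded strand. Use these signs of a monomer instead:

- Heating and cooling curves coincide at 295 nm and 0.2°C per minute, which is supportive only.
- Several of eight imino NMR peaks exceed 12.0 ppm.
- All eight vanish immediately in D2O.
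- They gain relative intensity when DNA or potassium falls tenfold.

Melt near 8 µM, since multimers in a 400 µM NMR tube may barely exist at your working concentration.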